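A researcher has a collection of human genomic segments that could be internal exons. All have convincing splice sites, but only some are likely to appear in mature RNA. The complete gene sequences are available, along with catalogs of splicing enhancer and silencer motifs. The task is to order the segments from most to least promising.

1. Begin by measuring each segment against the introns beside it. How is that done?

For each catalog, compute (De − Di) / max(De, Di), using zero if both terms are zero. De is the proportion of sense-strand bases lying under any motif in the segment, ignoring 3 at each end. Di is that proportion in two pooled 100-base flanks, set back 20 bases upstream and 6 downstream.

2. Suppose segment A has silencer coverage of 0.10 inside and 0.10 outside, while B has 0.15 inside and 0.30 outside. Which is more promising?

B is, because it scores −0.5 and A scores zero. Internal density alone would pick A, although A merely shares its region's composition, as pseudo-exons typically do. Authentic exons tend to dip below their surroundings in silencers and rise above them in enhancers. Including the flanks improves silencer scoring most.

3. When can this score mislead?

Unspliced antisense Alu copies have exon-like silencer scores, so Alu candidates need Alu pseudo-exons as their reference. Conversely, young or infrequently included exons may show little contrast despite being spliced.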